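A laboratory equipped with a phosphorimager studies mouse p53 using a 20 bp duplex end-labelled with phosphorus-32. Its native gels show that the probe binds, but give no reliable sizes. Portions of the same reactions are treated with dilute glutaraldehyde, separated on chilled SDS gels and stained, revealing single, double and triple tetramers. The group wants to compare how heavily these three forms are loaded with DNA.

Start with what reaches each band. Fixation joins the subunits, and SDS sorts the resulting assemblies by size. One might expect all radioactivity at the front, because glutaraldehyde barely reacts with duplexes. Yet mildly fixed p53 brings bound DNA along, so an isotope can report it just as a dye would.

Suppose a band holds N assemblies of n tetramers, with an average of d duplexes bound per tetramer, of which a fraction f remains.

Its radioactive signal is S = a × N × n × d × f, and its protein stain is approximately P = b × N × n, where a and b are detection constants. Stain alone therefore contains no information about d. Dividing gives

S/P = (a/b) × d × f.

Accordingly, fix with 0.025% glutaraldehyde for 20 minutes, run unheated samples at 4°C, and phosphorimage the SDS gel itself before staining. Subtract backgrounds and compare S/P between bands, checking that a probe-only lane is blank there.

This measures relative retained DNA per tetramer. It reflects original loading only if f is similar across bands. Because f is unknown, neither absolute stoichiometry nor affinity follows.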